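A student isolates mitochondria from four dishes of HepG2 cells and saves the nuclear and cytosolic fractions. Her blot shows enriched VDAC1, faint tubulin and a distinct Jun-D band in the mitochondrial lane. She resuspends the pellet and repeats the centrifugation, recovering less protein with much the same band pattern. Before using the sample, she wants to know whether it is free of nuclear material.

**1. What does the Jun-D band tell her about purity?**

It leaves purity unresolved. Jun-D and c-Jun reside in HepG2 mitochondria as well as in nuclei, so both clean and contaminated preparations can give this band. Extra spins lose material without separating mitochondria from their own proteins. She cannot subtract an expected amount either, because the mitochondrial share is not established.

**2. How should she find out whether nuclear material is present?**

She should probe for histone H3, a structural chromatin protein, even if that means ordering an antibody. Her saved fractions let her begin at step c.

a. Homogenize gently and pellet nuclei at about 720 × g for 7 minutes.

b. Transfer only the upper 70% of the supernatant and spin it at 10,000 × g for 12 minutes. Keep the mitochondrial pellet and the cytosolic supernatant.

c. Load the same amount of protein from each fraction, about 15–20 µg.

d. Keep the dye front on the gel and preferably transfer to a 0.2 µm membrane, because H3 runs near 17 kDa and is easily lost.

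e. Probe for H3, VDAC1 and tubulin, and include a long exposure.

f. Confirm that nuclear H3 is strong before interpreting its absence elsewhere.

**3. Which result would let her proceed, and what could she claim?**

The fraction passes if VDAC1 is enriched, tubulin is faint and H3 is absent or barely visible on the long exposure. Jun-D does not overturn that verdict. If H3 is obvious, she should repeat the low-speed spin or start again with gentler homogenization.

Passing means that little or no nuclear material is detectable. It does not exclude endoplasmic reticulum or other organelles in the pellet. To claim that the Jun-D in her sample lies inside mitochondria, she would need independent evidence, such as immunogold counts compared with a secondary-only control.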